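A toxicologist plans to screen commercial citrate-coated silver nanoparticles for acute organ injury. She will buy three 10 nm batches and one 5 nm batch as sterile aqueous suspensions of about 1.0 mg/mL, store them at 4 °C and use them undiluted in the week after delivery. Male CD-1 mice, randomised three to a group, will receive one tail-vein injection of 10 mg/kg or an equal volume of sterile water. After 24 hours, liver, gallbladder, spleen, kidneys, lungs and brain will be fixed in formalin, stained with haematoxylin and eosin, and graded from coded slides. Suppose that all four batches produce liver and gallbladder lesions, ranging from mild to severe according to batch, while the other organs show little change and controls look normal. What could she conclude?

Interpretation depends first on what reaches the circulation. Clumping in the vial could alter surface area, dissolution and organ uptake, making batches differ for reasons unrelated to their labelled size. To account for mild versus severe injury, however, a substantial share of the silver would probably have to aggregate. Citrate-coated particles are stabilised by charge, and refrigerated storage for under a week, without dilution into saline, preserves that repulsion. Major aggregation is therefore unlikely, and would usually show as a colour change or sediment. An absorbance spectrum before dosing would be a simple confirmation.

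The injection itself also deserves consideration. The dose requires about 10 mL/kg of hypotonic fluid, which can cause some haemolysis. The controls receive the same volume and look normal, so this does not explain the lesions. Their location also makes biological sense, since the liver captures much of the circulating particulate silver and excretes silver into bile.

The remaining question is what the differences in severity mean. Batches can vary in actual concentration, size distribution and dissolved silver, while three mice per group give only a coarse ranking. With a single 5 nm batch, size cannot be separated from batch. These limits affect the explanation of the differences, but hardly weaken a finding shared by all four products.

She could conclude that these suspensions cause acute hepatobiliary injury in male CD-1 mice at a nominal intravenous dose of 10 mg/kg, with little histological damage in the other examined organs at 24 hours. Severity appears to vary between batches, so one batch should not be assumed to represent all products of that nominal size. Attributing the variation to diameter, or the injury to intact particles rather than released silver, would require characterising each batch and testing particle-free filtrate and ionic silver controls.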